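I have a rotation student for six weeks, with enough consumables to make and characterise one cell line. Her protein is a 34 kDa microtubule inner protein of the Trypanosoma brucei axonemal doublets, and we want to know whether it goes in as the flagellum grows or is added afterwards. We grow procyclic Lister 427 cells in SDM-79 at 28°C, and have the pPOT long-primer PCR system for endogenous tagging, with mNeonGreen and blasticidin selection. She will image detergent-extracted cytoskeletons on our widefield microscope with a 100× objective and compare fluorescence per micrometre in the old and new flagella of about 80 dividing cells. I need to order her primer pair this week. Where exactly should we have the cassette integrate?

With pPOT we can insert at either end of the coding sequence, so let's ask what could mislead us at each. At about 27 kDa, mNeonGreen is a substantial addition to a 34 kDa protein inside a microtubule. It could interfere with binding, but nothing we know here says which end would suffer more. Soluble fusion protein shouldn't confuse us, because we extract it, and measuring per micrometre takes care of the new flagellum being shorter. None of that chooses a terminus.

What does our comparison depend on, then? If the new flagellum is as bright as the old, we'll say the protein enters during growth. If it is dimmer, we'll say it is added later. Both readings assume that the tagged protein is available at the normal time and in the normal amount.

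In trypanosomes, transcription is polycistronic, and much of the control over a gene's abundance and cell cycle timing lies in its 3′ UTR. Many flagellar transcripts rise as the new flagellum is built. Standard C-terminal pPOT tagging replaces that UTR with one from the vector. We would risk undersupplying the fusion just when the untagged allele peaks, or supplying it when the native protein is scarce. We could then see perfect axonemal localisation and a reproducible difference across 80 cells that our own construct had produced.

N-terminal tagging replaces the 5′ UTR instead and keeps the native 3′ UTR. That doesn't guarantee normal expression, but it preserves the likelier source of timing, and we wouldn't expect an axonemal protein to have a cleaved N-terminal targeting signal. Comparing both fusions would be informative, but with only one line I'm fairly confident this is the safer choice.

Let's integrate at the endogenous start codon, with the blasticidin marker upstream and mNeonGreen plus linker fused in frame to the N terminus. We'll order the forward primer with the 80 bases immediately before the ATG, and the reverse with the reverse complement of the first 80 coding bases, each followed by its pPOT N-terminal annealing sequence.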